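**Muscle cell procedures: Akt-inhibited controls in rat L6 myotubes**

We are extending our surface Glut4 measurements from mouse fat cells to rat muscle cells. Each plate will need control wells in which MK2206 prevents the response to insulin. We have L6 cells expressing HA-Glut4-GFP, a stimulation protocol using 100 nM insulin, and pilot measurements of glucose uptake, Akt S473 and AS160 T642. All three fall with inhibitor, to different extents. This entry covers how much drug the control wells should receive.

None of the pilot readouts can set this dose. In adipocytes, MK2206 can abolish Glut4 translocation despite considerable T642 phosphorylation, so erasing the band takes more drug than the block requires. Akt S473 can mislead in the opposite direction, losing most of its signal while translocation continues. Uptake also includes separately regulated Glut1.

1. **Make a companion culture carrying Akt2-W80A.** This MK2206-resistant kinase will test specificity. Aim for native levels of kinase and reporter to preserve normal regulation.
2. **Run a full dilution series.** After two serum-free hours, pretreat for 60 minutes with vehicle or 0.01–10 µM drug in half-log increments. The adipocyte figure of about 1 µM applies at 1 nM insulin and may not transfer.
3. **Stimulate half the wells at each dose for 30 minutes.** Use our 100 nM insulin, because the dose must work under assay conditions. The other wells reveal baseline shifts.
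4. **Label HA on intact cells.** Subtract background and divide by GFP to correct for reporter abundance. Measure about 50 myotubes per condition on at least three separate occasions.
5. **Find the smallest sufficient dose.** Compute F = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). Accept the first dose with F below a cutoff, such as 0.10, chosen in advance to avoid bias. A surviving AS160 band does not disqualify it.
6. **Test the companion culture at that dose.** Its insulin dose-response should match uninhibited controls both with and without drug, showing that the block acts through Akt. If rescue fails above 1 µM, where resistance is unproven, suspect mutant inhibition or off-target action. Approve only conditions giving both full block and full rescue.

The reasoning comes from one mouse adipocyte line, and reports elsewhere are mixed. Blot parallel wells to learn whether phosphorylation and translocation separate in L6 cells too.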